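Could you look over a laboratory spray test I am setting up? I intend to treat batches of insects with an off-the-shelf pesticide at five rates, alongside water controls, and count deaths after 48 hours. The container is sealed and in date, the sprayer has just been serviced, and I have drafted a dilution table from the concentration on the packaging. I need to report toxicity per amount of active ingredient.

Add chemical analysis before you spray. Even unopened stock may be tens of percent stronger or weaker than declared, which would bias your whole table invisibly. That estimate rests on little evidence, so it cannot serve as a correction.

1. Have three portions assayed chromatographically against a certified standard, and rebuild the table from their mean.
2. Sample each stirred dilution at loading and have its concentration determined.
3. Measure deposits before, during and after spraying.
4. Analyse deaths against delivered rate (g/ha), which is measured concentration (g/L) multiplied by measured deposit (L/ha).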